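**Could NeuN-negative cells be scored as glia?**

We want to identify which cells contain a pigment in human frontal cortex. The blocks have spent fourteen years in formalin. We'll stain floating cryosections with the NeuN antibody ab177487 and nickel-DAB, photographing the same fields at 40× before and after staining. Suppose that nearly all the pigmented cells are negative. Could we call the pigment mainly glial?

**Best answer**

Confusing pigment with reaction product is the obvious hazard, but your photographs before staining take care of that.

The weaker link is assigning identity from a failure to bind, in chemically altered material. An obstructed recognition site gives the same blank as a missing molecule. On blots, for instance, one antibody underreports the lipid carrier ApoE when it bears sialic acid sugars, possibly because they cover its site. Trim them off, and the same protein reads stronger.

Fourteen years of crosslinking may similarly obstruct NeuN, though nobody should treat that explanation as proven. Every missed neuron would enter your glial column, so even a purely neuronal pigment could give your result.

You need an antibody with demonstrated performance in equally old tissue, whatever its clonality. Rabbit monoclonal ab177487 stains well after one year of fixation but can fail by five. Mouse monoclonal Abcam ab104224 can reveal neurons after twenty. Experience elsewhere is mixed, so test it on your blocks beside recently fixed cortex, at 1:5,000 for 18 hours at room temperature, after 20 minutes of boiling-bath retrieval in pH 6.0 citrate.

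Don't borrow intensity thresholds from newer tissue, since NeuN, Iba1 and Nissl can weaken while GFAP can strengthen. Score the pigmented cells only once neurons stain across all layers of the same section.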